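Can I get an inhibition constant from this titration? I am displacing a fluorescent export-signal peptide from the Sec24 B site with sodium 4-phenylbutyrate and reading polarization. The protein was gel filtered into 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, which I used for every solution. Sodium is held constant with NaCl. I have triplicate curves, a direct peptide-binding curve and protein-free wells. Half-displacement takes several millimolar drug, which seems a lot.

Yes, you can analyze this as an ordinary competition experiment. Millimolar affinity is expected for 4-phenylbutyrate at this site.

A weak result deserves suspicion when the assay contains a lot of acetate, as standard budding buffers do. Acetate binds the B site's carboxylate-recognizing arginines and could make the drug look weaker than it is. Your protein and all your solutions are in chloride, however, so that competitor is absent. You need no buffer change or additional correction.

1. Convert polarization to anisotropy, using r = 2P/(3 − P), with P expressed as a fraction.
2. Inspect the total fluorescence and the protein-free wells. Confirm that the drug does not itself alter the probe's brightness or anisotropy at the concentrations you used.
3. Fit the direct binding curve to obtain the peptide's Kd. Use the quadratic binding equation if binding appreciably depletes the free protein.
4. Plot anisotropy against the logarithm of drug concentration and fit the IC50. The upper plateau should match the drug-free wells, and the lower one should approach free peptide. If you did not reach the lower plateau, constrain it with the free-peptide value and say so.
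5. Obtain Ki by fitting an exact competitive binding model, supplying the total protein concentration, total peptide concentration and peptide Kd. The familiar shortcut, Ki = IC50/(1 + [peptide]/Kd), assumes that little of the peptide is bound, which is often untrue in polarization assays.
6. Check the residuals for systematic departures, particularly at the highest doses, and calculate a confidence interval. If your triplicates came from one dilution series, repeat with independent dilutions before quoting the precision.

Report Ki together with the buffer composition, temperature and protein and peptide concentrations. If these routine checks pass, take the millimolar value at face value as the drug's affinity under your conditions.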